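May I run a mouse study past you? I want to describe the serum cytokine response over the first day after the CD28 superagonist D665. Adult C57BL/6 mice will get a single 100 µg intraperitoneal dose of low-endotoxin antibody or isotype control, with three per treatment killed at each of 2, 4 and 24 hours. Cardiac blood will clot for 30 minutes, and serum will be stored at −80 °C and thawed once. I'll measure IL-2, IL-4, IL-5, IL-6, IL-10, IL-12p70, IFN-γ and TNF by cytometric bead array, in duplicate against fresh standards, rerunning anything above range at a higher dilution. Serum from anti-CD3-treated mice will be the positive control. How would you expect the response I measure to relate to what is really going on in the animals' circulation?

Let me think about whether a storm could slip between your time points. The antibody has to leave the peritoneum, reach T cells and induce transcription, so little should appear in the first hour. TNF might peak slightly before 2 hours, but a large burst wouldn't have vanished by then, and IL-2, IL-6 and IFN-γ stay raised for hours. What about the gap from 4 to 24 hours? A surge would have to give no sign at 4 hours and clear completely by 24, with antibody still circulating. That seems unlikely, especially as D665 preferentially expands regulatory T cells, which restrain cytokine release. Your handling should preserve the analytes, and the anti-CD3 serum will show that the assay can detect a strong response.

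Three mice per group won't define exact peaks or resolve small differences, but a storm would be obvious. I'd expect your measurements to reflect the circulation faithfully, probably showing small or modest rises over isotype, well below the anti-CD3 levels.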